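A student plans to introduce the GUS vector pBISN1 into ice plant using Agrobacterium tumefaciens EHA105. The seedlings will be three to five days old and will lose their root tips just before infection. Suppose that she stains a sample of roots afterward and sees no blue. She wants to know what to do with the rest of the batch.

**Has transformation failed?** Her sample cannot show that. In this system roots remain unstained even in successfully transformed seedlings, while cotyledons are the main site of staining. She should stain those next.

**Was the cut pointless?** No. It increases the share of seedlings that stain, although the color appears elsewhere, so she should keep it.

**What if she adopts another construct or assay?** The pattern may differ. She should test equal amounts of cotyledon, hypocotyl and root from one batch, using a signal bacteria cannot produce, and then harvest the organ that responds most strongly.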